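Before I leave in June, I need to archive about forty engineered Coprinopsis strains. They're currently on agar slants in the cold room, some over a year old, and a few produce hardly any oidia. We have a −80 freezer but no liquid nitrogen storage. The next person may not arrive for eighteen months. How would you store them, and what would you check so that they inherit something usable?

I'd freeze mycelial plugs in glycerol at −80 °C, which works even without oidia.

1. Subculture everything now onto YMG, with any required supplements, starting with the oldest slants.
2. Confirm each genotype by PCR or phenotype.
3. Put five plugs from the growing edge into each of four cryovials with sterile 15% glycerol. Freeze oidia too where plentiful, and include the parental strains.
4. Cool at about 1 °C per minute in a freezing container, then split between two freezers if possible.
5. After two weeks, thaw one vial per strain quickly at 37 °C and check growth, purity and markers, leaving time to redo failures.

Keep fresh slants and plugs in sterile water at 4 °C as backups. Leave a named colleague the box map, genotypes, mating types and revival instructions.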